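Can an ingredient added just to set the conditions stop a process? Engineered bacterial light-harvesting proteins may assemble weakly without calcium, yet fail altogether at everyday salt levels. Nobody knows why, but the failure gets blamed on the missing calcium.

Collagen offers another example. Iodixanol is added to adjust how a gel bends light, but if it is present before setting, fibrils cannot form and the mixture stays liquid. The two cases need not share a mechanism. In each, a bulk additive hinders what it was meant to accompany.

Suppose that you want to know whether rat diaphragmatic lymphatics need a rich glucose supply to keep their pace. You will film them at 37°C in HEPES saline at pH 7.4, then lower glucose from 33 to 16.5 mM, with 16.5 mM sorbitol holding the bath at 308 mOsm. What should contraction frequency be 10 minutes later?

| Case | Additive | Intended job | Process affected |
|---|---|---|---|
| Light harvesting | Salt | Set ionic strength | Assembly |
| Collagen | Iodixanol | Match refractive index | Gelling |
| Lymphatics | Sorbitol | Balance osmolarity | Contraction |

The pattern warns that the replacement may be active, although the size of its effect has to be known separately. Expect a fall of about 20%, or nearly 50% if all the glucose is replaced. As with calcium, it is tempting to blame what was removed and conclude that the vessels lack fuel.

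Yet the same 16.5 mM glucose sustains frequency when paired with mannitol. Sorbitol is not inert, possibly because the tissue metabolises it.

Use 16.5 mM mannitol instead, with time-matched glucose-only vessels for comparison. Equilibrate before introducing it, and finish within about 20 minutes of doing so, since longer recordings can be erratic. Check the starting bath too, because 23 mM glucose already suppresses mouse popliteal lymphatics. Before the main experiment, compare yours with about 5 mM, then equilibrate and validate at a level that causes no slowing.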